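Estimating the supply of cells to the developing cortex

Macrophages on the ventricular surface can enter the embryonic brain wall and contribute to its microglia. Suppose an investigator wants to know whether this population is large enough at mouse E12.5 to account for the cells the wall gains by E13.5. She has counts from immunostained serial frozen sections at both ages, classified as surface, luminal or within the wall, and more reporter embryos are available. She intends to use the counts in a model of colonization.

In the living embryo, most macrophages in the ventricle cling to its surface, with no surrounding tissue to keep them there. Processing dislodges them even when frozen sections are mounted on slides, whereas cells inside the wall stay in place. The investigator's table is thus likely to understate the surface supply and misclassify attached cells as luminal. Her model could demand another source of microglia merely to replace cells lost at the bench.

Rescaling will not reliably rescue it. Nor will staining bare floating slices, in which one patch may remain populated while the next is stripped. The surface must be measured afresh, with the cells secured before staining.

Fix new, closely staged brains and embed them in agarose without opening the ventricles. Prepare vibratome slices roughly 500 µm thick. Next comes the decisive step: before any avoidable rinse or transfer, gently drop agarose onto each slice, enclosing the surface that cutting has exposed. Lower a coverslip, allow the gel to set, and lift the coverslip away. Immunostain the enclosed slice for CD206 and the surface marker ZO-1, including Iba1 if it lacks a reporter.

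Conditions require a pilot, for which 4% paraformaldehyde, 2–3% low-melting agarose near 37°C and one to three days in antibody are sensible first choices. Graph intensity against depth, then acquire confocal stacks where labeling is uniform, clear of either cut face.

Express attached cells per area and wall cells per volume, keeping free luminal cells apart. Multiplying each density by the corresponding regional area or volume gives the population sizes for the model. These counts alone do not demonstrate migration.

The preparation rests on sparse evidence from a single laboratory. Before fitting anything, compare reporter images taken before and after staining, and search for denuded areas, aggregates and stray cells on the glass.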